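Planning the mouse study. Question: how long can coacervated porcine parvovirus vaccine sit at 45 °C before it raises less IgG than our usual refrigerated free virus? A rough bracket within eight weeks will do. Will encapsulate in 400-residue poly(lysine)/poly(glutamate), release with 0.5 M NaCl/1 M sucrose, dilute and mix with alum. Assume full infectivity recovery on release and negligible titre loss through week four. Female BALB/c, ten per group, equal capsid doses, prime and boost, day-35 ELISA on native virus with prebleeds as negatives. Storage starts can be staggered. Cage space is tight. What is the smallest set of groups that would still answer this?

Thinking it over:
I need refrigerated free virus as the benchmark and an eight-week heated coacervate to cover the end of my window. Weeks one and two look dispensable: if infectivity holds through week four, the capsids should still display their native epitopes. Week four itself earns a place because it splits the window, and I only want a rough bracket.

What about heated free virus? Parvovirus is tough, so it might survive quite well without encapsulation. That would matter if I were claiming that the coacervate provides protection, but I am only asking when this formulation falls below our usual vaccine. I can also drop alum-only and polymer-only mice. Prebleeds give me background, and antibodies against the polypeptides should contribute little on plates coated with native virus.

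It is tempting to drop the unheated coacervate too, since full recovery makes it look equivalent to free virus. But salt only dissolves the complex, and nothing in my procedure removes the polymers. When I dilute towards injectable salt levels, chains 400 residues long may associate again around the capsids. Polyglutamate could also compete for alum, while polylysine could alter uptake or act as an adjuvant. An infectivity assay run at high dilution need not reveal any of that, and equal capsid doses would not correct it.

Would that change my answer? If both heated groups came out low, I could blame storage when the formulation had never matched the benchmark at all. With titre stable through week four, that would actually be the likelier explanation. Unheated coacervate separates a short shelf life from none, so it is worth the cages, even though the polymer effect is only a risk.

I will use four groups, forty mice: refrigerated free virus and coacervate held at 45 °C for zero, four and eight weeks. Staggered starts will let every group share prime and boost dates. I am fairly confident this will bracket any substantial loss, or show none detectable by week eight.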